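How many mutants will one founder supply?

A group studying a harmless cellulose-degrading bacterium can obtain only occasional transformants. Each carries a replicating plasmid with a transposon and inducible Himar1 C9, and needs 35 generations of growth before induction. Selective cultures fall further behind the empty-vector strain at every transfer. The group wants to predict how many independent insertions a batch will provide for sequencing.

Multiplying the intended cell number by the induced transposition rate overestimates the library and always favours C9. It ignores cells lost beforehand, when leaked enzyme can destroy donors or disrupt essential genes.

Let p be the fraction lost per generation. Each doubling multiplies usable cells by 2(1 − p). If a fraction f acquires an insertion on induction, one founder yields

M = f × 2^g × (1 − p)^g

insertion events after g generations. For illustration, with g = 35, p = 0.2 leaves about 0.04% of the ideal yield, whereas p = 0.02 leaves half. That thousandfold difference outweighs a severalfold reduction in f. With brief expansion and little loss, f dominates and C9 comes first.

These cultures decline, so start with the intermediate E137K enzyme under promoter and riboswitch control. Because the cause is inferred, verify stability over 35 selective generations against empty-vector, transposon-only and transposase-only controls. Weaken the enzyme further if only the complete construct falters. Finally, count unique chromosomal junctions with and without induction, since separate events can share a site.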